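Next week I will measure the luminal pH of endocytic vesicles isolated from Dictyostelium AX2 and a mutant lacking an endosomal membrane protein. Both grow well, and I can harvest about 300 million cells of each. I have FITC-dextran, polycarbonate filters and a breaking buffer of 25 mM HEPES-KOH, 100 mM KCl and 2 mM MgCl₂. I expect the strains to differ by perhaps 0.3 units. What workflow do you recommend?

Make a different breaking buffer before you begin. Although 100 mM KCl resembles cytosol, these vesicles can stick together and alkalinize once monovalent ions pass about 25 mM. The likely reason is cation-proton exchange, which the pump cannot counter on ice without ATP. Both strains could drift toward the buffer's pH, hiding your difference, and later ATP is no dependable rescue.

Use 210 mM sucrose for osmotic support, with 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM freshly added dithiothreitol. Bring it to pH 7.3 with Tris, as KOH or NaOH would raise the cation load. Hold the sucrose steady throughout, because even brief dilution can erase the gradient.

1. Label exponential cultures for two hours with 2 mg/ml FITC-dextran, and wash away free dye.
2. Rest each pellet in five volumes of the new buffer on ice for five minutes.
3. Break the cells with two passes through a 5 µm filter.
4. Remove debris at 4 °C with successive spins at 1,000×g for five minutes, then 2,000×g and 4,000×g for ten minutes apiece.
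5. Sediment the vesicles at 20,000×g for ten minutes, and skip further purification.
6. Take them up in the same buffer containing 1 mM ATP and 10 mg/ml bovine serum albumin.
7. Immediately measure 518 nm emission, exciting at 494 and 450 nm, and convert the ratio using pH standards. Fresh wild-type vesicles should lie a little above pH 6.
8. Add 2 µM nigericin, which should bring them near the buffer's pH. CCCP may shift them only slightly.

Labs do not all find this salt sensitivity, so verify it with AX2 first. Vary KCl, adjust sucrose to hold osmolarity constant, and record both pH and aggregation.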